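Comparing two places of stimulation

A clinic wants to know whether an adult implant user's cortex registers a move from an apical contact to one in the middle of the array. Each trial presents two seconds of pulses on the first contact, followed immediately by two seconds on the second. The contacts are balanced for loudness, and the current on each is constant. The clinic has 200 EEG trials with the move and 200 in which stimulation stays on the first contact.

The usual measure, the cortical change response, suits this recording. It becomes misleading when it is used to find the shallowest amplitude modulation that an implant user encodes. It usually disappears below full depth while encoding continues, so a growth curve gives an inflated or indeterminate threshold. That task calls for the 40-Hz steady-state response, with its neural origin confirmed from phase delay.

Here the current on each contact is constant. There is no shallow modulation to overlook and no envelope for a steady-state response to follow. The question is whether a single change registers, so proceed as usual.

1. Choose the channel in advance, such as Cz against the mastoid opposite the implant. Remove pulse artifacts before filtering, which would spread them in time.

2. Filter to roughly 1–30 Hz. Cut epochs from 100 ms before the move to 500 ms after it, and cut control epochs at the matching time.

3. Subtract each epoch's baseline, and reject blinks and movement by the same rule in both conditions.

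4. Average each condition. Look for a negative peak, N1, near 100 ms and a positive peak, P2, near 200 ms. Measure their difference using windows chosen beforehand.

5. Test whether this amplitude exceeds the control value, for example by repeatedly shuffling the trial labels and recalculating the difference between conditions.

6. Check that random halves of the trials give similar waveforms. An abrupt step exactly at the move suggests residual artifact, since the two contacts can produce different voltages at the scalp.

A significant, repeatable response at plausible latencies shows that the cortex registered the move. It does not identify what the listener perceived, and an absent response does not prove that the contacts sound alike.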